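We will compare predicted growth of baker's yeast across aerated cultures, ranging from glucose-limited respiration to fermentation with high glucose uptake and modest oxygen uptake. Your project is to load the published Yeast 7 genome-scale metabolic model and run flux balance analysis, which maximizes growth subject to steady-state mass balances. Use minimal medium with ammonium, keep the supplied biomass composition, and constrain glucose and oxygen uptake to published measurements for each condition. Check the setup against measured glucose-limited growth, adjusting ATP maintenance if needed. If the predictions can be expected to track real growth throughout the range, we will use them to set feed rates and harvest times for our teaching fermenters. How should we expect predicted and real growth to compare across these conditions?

Flux balance analysis does not ordinarily predict that yeast will ferment when oxygen is freely available, but here we constrain both uptakes to measured values. Glucose that cannot be respired must go elsewhere, so ethanol should appear. The sterol and unsaturated fatty acid requirements of anaerobic growth should not trouble us either, because modest oxygen uptake covers their synthesis.

Fixed biomass composition is only approximate. Fast-growing yeast contains more protein and RNA and less storage carbohydrate, making each gram more expensive to build. Shifting a tenth of the dry mass between these components should cause a moderate error, but would hardly change the overall pattern.

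The energy accounting is more sensitive. We tend to assume that a balanced model makes ATP only by legitimate routes, yet mass balance does not enforce thermodynamics. In a large network, reversible reactions and transporters can combine to move protons or make ATP too cheaply, and an optimizer will exploit any such route. Real yeast obtains roughly sixteen ATP per glucose by respiration and two by fermentation. An erroneous half ATP per glucose would thus add three percent in the first case and twenty-five percent in the second. With high glucose uptake, there is also plenty of spare carbon to turn that energy into predicted biomass.

Would calibration catch this? Raising maintenance could absorb the error at a glucose uptake of one or two millimoles per gram per hour, but that fixed deduction would fall far short at fifteen or twenty. A good respiratory fit therefore says little about fermentation. Real cells also lose carbon to glycerol and other products that the optimum tends to understate.

We should expect close agreement under glucose limitation, with a substantial risk of overpredicted growth as fermentation takes over. We are moderately confident of that direction and unsure of the size. Before setting feeds and harvest times, we should check the model's maximum ATP yield without oxygen and compare its predictions with one measured high-glucose culture.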